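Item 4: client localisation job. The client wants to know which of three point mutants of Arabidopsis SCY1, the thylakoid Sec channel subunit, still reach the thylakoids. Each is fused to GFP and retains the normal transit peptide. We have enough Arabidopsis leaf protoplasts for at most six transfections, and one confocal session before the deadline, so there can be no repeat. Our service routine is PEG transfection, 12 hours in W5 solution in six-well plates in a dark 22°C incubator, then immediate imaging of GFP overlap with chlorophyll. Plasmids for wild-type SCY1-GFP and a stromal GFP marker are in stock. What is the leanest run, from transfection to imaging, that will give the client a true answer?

We need three transfections for the mutants, and we should ask what makes those interpretable. Wild-type SCY1-GFP shows what successful targeting looks like in this batch, including any aggregation caused by the tag or overexpression. The stromal marker shows what import without thylakoid delivery looks like. That makes five. An untransfected sample adds little, because untransfected cells in each well already show us the background fluorescence.

The readout needs more care. Every mutant keeps its transit peptide, so one that fails to reach the thylakoids may still enter the chloroplast and overlap with chlorophyll at ordinary magnification. We could then pass all three wrongly. We need optical sections through individual chloroplasts, comparing the GFP pattern with both references. Stromal signal tends to fill chlorophyll-poor spaces and stromules, envelope signal forms a rim, and aggregates form bright spots. SCY1 favours unstacked membranes, so wild type is a better standard than perfect agreement with the grana.

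Then there is the incubation. Twelve hours at 22°C in W5 is reasonable for expression, and darkness is usually fine for showing chloroplast import. Here, though, we need the subsequent membrane insertion too. Darkness lowers the chloroplast's energy supply and the thylakoid proton gradient, which might slow delivery of an overexpressed membrane protein. We do not know that it would, but if wild type stalled, our control would reveal the failure without leaving us any way to recover. Protoplasts tolerate dim light well, and it costs no extra transfection.

We should run five PEG transfections: three mutants, wild type and stromal GFP. Incubate for 12 hours in W5 at 22°C under dim light, against the unproven risk of poor targeting in darkness. Image immediately, scoring high-magnification sections of modestly expressing cells against both controls instead of using simple chlorophyll overlap. We can be fairly confident of identifying clear targeting failures, though less so of partial ones.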